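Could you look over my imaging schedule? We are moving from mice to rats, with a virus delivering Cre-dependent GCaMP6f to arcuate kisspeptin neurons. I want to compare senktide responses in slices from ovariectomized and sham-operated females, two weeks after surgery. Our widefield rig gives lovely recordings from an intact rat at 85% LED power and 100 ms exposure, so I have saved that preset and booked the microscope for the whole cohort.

Before starting the cohort, try your highest senktide concentration on slices from both groups. In mice, these neurons can be severalfold brighter at rest after gonadectomy, despite a constitutive promoter, apparently similar indicator protein and no extra spontaneous events. They also respond more strongly to senktide. If rats behave similarly, your preset could saturate the camera and flatten the ovariectomized responses. The evidence is limited to one mouse reporter line, so let your pilot decide.

1. Image both groups at one nonsaturating setting and compare background-subtracted fluorescence between events.
2. Apply senktide and inspect raw peak pixel values. Keep a common setting if it avoids clipping and resolves sham events.
3. Otherwise, fix exposure and gain, then match baseline histograms by changing illumination. Start with the 90th percentile below about 30% of camera range, and recheck peaks and bleaching.
4. Log delivered power and report (F − F0)/F0, where F0 is resting fluorescence. Remember that a higher F0 shrinks the same absolute rise.

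Viral expression can vary too, so measure indicator protein before crediting it with any difference.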